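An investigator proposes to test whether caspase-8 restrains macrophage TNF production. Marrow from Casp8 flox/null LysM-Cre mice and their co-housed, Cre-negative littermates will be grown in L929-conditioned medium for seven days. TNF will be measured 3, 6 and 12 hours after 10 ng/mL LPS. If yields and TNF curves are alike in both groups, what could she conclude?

Differences in background or gut flora would be most readers' first concern, but co-housed littermates control for these.

The harder problem is that the cells assayed descend from whichever precursors tolerated a dangerous manipulation. When affected cells leave fewer descendants, the manipulation fades from the population and seems harmless. T cells infected with an HIV reporter illustrate this: integrated copies decline as the culture grows, probably because cells expressing viral genes fall behind their neighbours.

Here, the cells at risk are early myeloid progenitors, which need caspase-8. Having inherited a null allele, they may die after one excision, while cells that escape it repopulate the dish. Normal yield and normal TNF would both follow. She could conclude nothing about caspase-8 without showing that it was absent, and might overlook the excess TNF that deficient macrophages produce.

She should repeat the design with flox/flox LysM-Cre donors and Cre-negative flox/flox littermates, using 100 ng/mL recombinant M-CSF. These conditions can give deleted macrophages with necroptosis signalling intact, possibly because two excisions take longer. She should omit necrostatin-1 from the growth medium, since it dampens the cytokine phenotype. The method's record across laboratories is mixed, so she should confirm deletion by PCR and immunoblot in the same batch of macrophages that she stimulates.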